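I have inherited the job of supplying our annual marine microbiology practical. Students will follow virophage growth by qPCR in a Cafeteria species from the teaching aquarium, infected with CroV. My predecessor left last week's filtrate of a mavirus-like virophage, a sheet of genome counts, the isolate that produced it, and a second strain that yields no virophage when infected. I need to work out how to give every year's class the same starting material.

Above all, I must get the virophage integrated into that second strain while the filtrate is fresh, because cells are what I should freeze. Free particles reportedly stop being infectious after freezing, although their DNA would still reassure me in qPCR. Going back to the producing isolate could give each class different variants.

So I will filter twice at 0.22 µm and try several doses, leaving out CroV, which would kill my future carriers. After a week of passaging, I want washed cells averaging 0.1–0.3 polymerase B copies per genome, so that most carriers have just one. I will plate 0.3 cells per well across several plates, then cryopreserve positive clones and untouched host. The refrigerated CroV needs renewing every few months.

Before each course, I will thaw a carrier, induce with CroV, and filter twice. That probably won't supply a class, so I will amplify once in untouched host, keeping virophage multiplicity at or below 0.01 against CroV at 0.1.

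Recovery after years is undocumented, and my species may behave differently. I will recover and sequence a trial batch now, then retest annually.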